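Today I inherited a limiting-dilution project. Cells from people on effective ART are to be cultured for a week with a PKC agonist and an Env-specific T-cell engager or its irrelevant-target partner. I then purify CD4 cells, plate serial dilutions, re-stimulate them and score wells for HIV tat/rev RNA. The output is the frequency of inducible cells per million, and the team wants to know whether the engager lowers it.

A cell is counted only if it answers the second stimulus, and earlier PKC agonist exposure can weaken that answer in some donors. Both my planned arms could therefore come out equally low even with a functioning engager. Support for this is modest and comes from bulk RNA, so I need to measure it here, in each person.

I will add vehicle (V) and agonist-only (A) pretreatments beside the dose-matched control (C) and test (T) arms. All get replicate cultures, antiretrovirals and identical dilutions of viable cells.

With T still unseen, I will set a threshold for an A/V decline beyond replicate variation and flag donors accordingly. I want C/A near one, as a check on nonspecific CD3 effects, and enough positive C wells to reveal a decrease. My estimate will be 100 × (1 − T/C) from median frequencies, with a rank test across replicate cultures.

Every donor stays in the report, both pooled and grouped. Flagged nulls cannot settle whether the engager kills, so I will line up additional donors.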